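Whatever we introduce to observe a living process may also push it, and then the baseline is no longer native.

Beacons that light up an engineered transcript can increase its abundance, probably by protecting it from decay. Recounting those cells by another method confirms the raised number, whereas cells without beacons expose it.

Recording pipettes may likewise silence the neuronal connections they seek, possibly by leaking nucleotides. Technically flawless recordings can then suggest a sparsely wired circuit.

Both errors survive repetition because every measurement includes their source.

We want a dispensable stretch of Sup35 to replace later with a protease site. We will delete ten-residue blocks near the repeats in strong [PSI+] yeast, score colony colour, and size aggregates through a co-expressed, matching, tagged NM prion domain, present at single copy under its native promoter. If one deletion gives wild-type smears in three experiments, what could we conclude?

All these aggregates contain their own reporter, which may influence them as beacons influence RNA. An absent shift, like an absent connection, could therefore be induced, and we might build on a functional site.

Tagged NM does erase the enlargement caused by deleting the region just after the repeats, despite all three precautions of copy number, promoter and matching mutation. Other deletions need individual testing.

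1. Report only that no difference was detectable with NM present.
2. Compare tracer-free wild type and mutant on semi-denaturing gels at matched Sup35 levels.
3. For later tagging, use full-length protein shown to preserve that result.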